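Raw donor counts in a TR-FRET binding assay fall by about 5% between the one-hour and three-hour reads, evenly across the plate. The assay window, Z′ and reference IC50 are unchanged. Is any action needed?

No action is needed. A 5% fall in donor counts over two hours, spread evenly across the plate, is ordinary drift. The acceptor/donor ratio cancels most changes that affect both channels, and your unchanged window, Z′ and reference IC50 show that the assay is performing equally well at both times.

Small losses like this usually come from a change in plate or reader temperature, a little reagent adsorbing to the plastic, or a slight change in the meniscus. It isn't worth an experiment to find out which.

Carry on with whichever read time suits your workflow, and keep it reasonably consistent between plates. The stable IC50 suggests that one hour is enough for the reference compound, although a slow-binding test compound could still look more potent at three. Keep plates sealed and at room temperature between reads, and normalise each to its own controls from the same read.

Note the 5% in the assay record as a baseline. I would only revisit it if the loss grew substantially, developed an edge or row pattern, or came with a shrinking window or shifting IC50. In that case, check the plate seal and try a fresh donor aliquot first.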